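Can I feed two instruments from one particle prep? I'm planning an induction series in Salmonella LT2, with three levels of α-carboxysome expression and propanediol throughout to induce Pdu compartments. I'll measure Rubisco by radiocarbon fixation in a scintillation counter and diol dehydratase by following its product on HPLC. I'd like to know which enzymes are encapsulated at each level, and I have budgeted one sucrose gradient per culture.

You need two preps per culture, with each going to both instruments. When LT2 makes both compartments, the carboxysome procedure delivers Rubisco activity and no detectable dehydratase, and the Pdu procedure does the opposite. Both contain carboxysome shell proteins and intact polyhedra averaging around 120–130 nm, so your gradient fraction could look complete while misleading you.

At each induction level, do the following.

1. Halve the culture before breaking any cells.
2. Sonicate one half in Tris, EDTA, magnesium and bicarbonate buffer with 10% CelLytic B. Clarify at 12,000 × g and pellet at 47,000 × g.
3. Resuspend that pellet, spin it through 10–50% sucrose at 105,000 × g for 30 minutes, and take the 40% fraction.
4. Lyse the other half for 50 minutes at room temperature in Tris, KCl, magnesium and propanediol buffer mixed 2:3 with B-PER II, with lysozyme and DNase I.
5. Clarify that lysate at 12,000 × g and pellet at 20,000 × g for 20 minutes. Wash, resuspend and clarify again.
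6. Run both assays on both products at equal protein. Activity found mainly in the Pdu prep is what your original plan would have under-reported.

Leave both protocols as they are, since a shared lysis isn't established to recover both populations.

Is this sure to work? In co-expressing LT2, you can rely on the pair as a practical way of recovering both activities. That holds whether each procedure selects a largely separate set of particles, which is likely, or damages the other compartment. What you can't expect is an exhaustive inventory. The enzymes occasionally colocalise in cells, so particles carrying both may exist, although neither procedure detectably recovers them. For your question, budget six preps, and judge each induction level from its pair.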